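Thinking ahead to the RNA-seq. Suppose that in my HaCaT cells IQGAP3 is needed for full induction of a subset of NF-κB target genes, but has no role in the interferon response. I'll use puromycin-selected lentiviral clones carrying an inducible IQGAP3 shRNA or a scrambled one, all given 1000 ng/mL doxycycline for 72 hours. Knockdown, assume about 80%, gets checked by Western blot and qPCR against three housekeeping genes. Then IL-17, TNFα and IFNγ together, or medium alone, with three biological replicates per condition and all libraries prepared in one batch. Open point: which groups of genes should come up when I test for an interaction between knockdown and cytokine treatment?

The interaction should pick out the IQGAP3-dependent NF-κB targets, with weaker induction after knockdown. Candidates include CXCL8, CXCL1, CCL20 and IL6, with enrichment for TNF/NF-κB and overlapping IL-17 gene sets. Interferon targets such as IRF1 and GBP1 should rise similarly in both lines.

Could the hairpin also silence IQGAP1? Substantial knockdown would generally need a near-perfect match over roughly 19–21 bases. Related proteins can differ considerably in their mRNA sequences, so that is unlikely for a hairpin designed against IQGAP3, and IQGAP1 counts will be in these data anyway.

The expectation stands: a negative interaction for a subset of NF-κB targets, and little or none for interferon genes.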